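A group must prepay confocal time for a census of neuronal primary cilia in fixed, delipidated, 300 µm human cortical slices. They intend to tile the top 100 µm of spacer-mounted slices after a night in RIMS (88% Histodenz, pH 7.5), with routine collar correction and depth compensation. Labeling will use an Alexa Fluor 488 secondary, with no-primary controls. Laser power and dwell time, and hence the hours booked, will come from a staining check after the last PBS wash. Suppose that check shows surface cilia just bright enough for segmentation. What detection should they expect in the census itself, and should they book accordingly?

Cilia that are just segmentable at the surface leave essentially no brightness to spare. They are only about a quarter of a micrometer wide and carry few fluorophores, while human cortex has considerable green autofluorescence. Even a modest loss of signal would push the dimmer ones below threshold. Delipidation, index matching, collar correction and depth compensation should handle much of the loss over 100 µm, and the no-primary controls address false positives.

However, the settings will be chosen in PBS and used in a very different solvent. Histodenz at 88% is roughly one molar, with three iodine atoms per molecule. That puts an iodinated ring within about a nanometer of every exposed dye, close enough for quenching during a fluorescence lifetime of a few nanoseconds. Alexa Fluor 488 is therefore at real risk of being substantially dimmer in RIMS. The pH of 7.5 suits the dye but offers no protection against this. A small molecule crosses 100 µm in minutes to hours even in viscous medium, so after a night the whole imaged volume will be exposed. Better transparency will do little to repay the loss at the surface, where there was hardly any scattering to remove.

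They should therefore expect an undercount at the PBS settings, biased against short or weakly labeled cilia, although its size cannot be calculated in advance. If signal halved, recovering the photons would take twice the dwell time, and recovering the signal-to-noise ratio against unchanged background could take four times. Extra laser power would bring more bleaching.

They should hold payment until they have left the check slice overnight in RIMS and reimaged it, at the surface and at 100 µm. If cilia segment at affordable settings, they should book from those settings. If not, they should switch to a red or far-red secondary and base the hours on its brightness in RIMS.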